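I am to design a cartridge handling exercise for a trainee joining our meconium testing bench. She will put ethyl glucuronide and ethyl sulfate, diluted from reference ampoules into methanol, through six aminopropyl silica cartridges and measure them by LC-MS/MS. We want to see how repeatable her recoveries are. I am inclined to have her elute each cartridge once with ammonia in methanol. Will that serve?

I would avoid that eluent for actual meconium, where it leaves large interferences and the two markers need eluting in stages. Her tubes, however, will hold only standards and methanol. There are no meconium impurities to come off, and ammonia in methanol gives back nearly all of both compounds, so extra fractions would gain us nothing.

I'll have her condition, load, wash and dry all six cartridges identically, elute each once with ammonia in methanol, and report the mean and spread of recovery against an unextracted portion.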